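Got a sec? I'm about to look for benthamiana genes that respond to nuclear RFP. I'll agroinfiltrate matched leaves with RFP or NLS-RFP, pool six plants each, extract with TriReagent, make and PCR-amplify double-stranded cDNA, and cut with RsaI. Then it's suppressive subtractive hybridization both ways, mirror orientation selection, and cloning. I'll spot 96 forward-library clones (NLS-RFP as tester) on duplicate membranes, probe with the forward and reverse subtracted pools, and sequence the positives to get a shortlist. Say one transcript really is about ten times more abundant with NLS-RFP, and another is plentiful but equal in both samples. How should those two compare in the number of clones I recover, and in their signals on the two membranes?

I start from what this method was built on, which is polyadenylated mammalian RNA from closely matched samples. It needs transcripts that copy into cDNA, give amplifiable RsaI fragments and find their counterparts in excess driver. Benthamiana leaf mRNA meets those needs, and oligo(dT) priming largely excludes Agrobacterium RNA. I do wonder about the plant's duplicated genome, since a near-identical homeologue could subtract an induced transcript. But it would have to be abundant and unresponsive enough to flatten a tenfold difference, which I would treat as an occasional miss.

My other concern is that PCR bias or incomplete subtraction could carry the equal transcript through, especially with leaves so rich in photosynthetic messages. Yet abundant sequences reanneal fastest and meet plenty of driver, so they are strongly depleted. Mirror orientation selection then removes much of the chance background. To fool the screen, a survivor would also have to be enriched in the forward pool but not the reverse. That can happen sporadically, but systematic amplification bias should affect both alike.

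So I expect the tenfold transcript to be enriched and recovered more often, quite possibly as several clones, with strong forward-probe signal and weak or absent reverse-probe signal. The plentiful, equal transcript should give few or no clones, and any survivors should look similar on both membranes, usually faint. The exact count depends on starting abundance and competing induced genes, so neither clone numbers nor spot ratios will measure fold change, but the plan should give a sound shortlist.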